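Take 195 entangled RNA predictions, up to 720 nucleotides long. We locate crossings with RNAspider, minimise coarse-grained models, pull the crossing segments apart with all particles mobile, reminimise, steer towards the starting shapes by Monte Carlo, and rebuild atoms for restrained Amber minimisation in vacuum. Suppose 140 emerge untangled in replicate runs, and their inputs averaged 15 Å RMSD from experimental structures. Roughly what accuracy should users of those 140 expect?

We first ask whether pulling segments apart and rebuilding atoms could damage the folds enough to make them substantially less accurate. That would require large parts of a model to move and stay displaced. Although all particles are mobile, we pull only on the crossing segments and then steer back towards the starting shape. Rebuilding and restrained minimisation mostly adjust local geometry, so lasting changes, including any altered base pairs, should be concentrated near the former crossings.

These changes are small beside the existing error. As a rough illustration, moving a tenth of the atoms by 10 Å gives about 3 Å RMSD from the input. If that movement is unrelated to the prediction error, the two add in quadrature, taking 15 Å to about 15.3 Å. Nor do we expect much improvement, since no step guides the models towards the experimental structures.

Individual models may get somewhat better or worse, but we expect the 140 untangled models to be about as accurate as their inputs, averaging roughly 15 Å RMSD.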